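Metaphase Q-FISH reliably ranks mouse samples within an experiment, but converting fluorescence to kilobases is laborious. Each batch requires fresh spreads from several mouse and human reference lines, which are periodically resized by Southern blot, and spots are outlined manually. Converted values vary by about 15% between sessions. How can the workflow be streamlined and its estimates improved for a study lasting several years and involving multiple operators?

Replace the repeatedly grown reference panel with one large, fixed bank, sized once by long-read telomere sequencing. Reference telomeres drift in culture, and Southern blots add both measurement error and subtelomeric DNA. That extra DNA is roughly 10 kb in C57BL/6 HinfI fragments, against a few in human ones, so a mixed calibration curve can be biased even when it is reproducible.

Choose three mouse lines spanning your range, ideally on the study background, plus a fourth as an independent check. Harvest each once, taking DNA and metaphase preparations from the same culture. Store enough aliquots in 3:1 methanol and acetic acid at −20°C or below for the whole study, and freeze viable cells as insurance. Aim for at least several hundred telomeric reads per line, with reads comfortably longer than the telomeres.

If sequencing is unavailable, size the bank on replicate pulsed-field blots, loaded equally by fluorometry after digestion. For lines of one background, fit mean fragment length against total lane signal within each gel. Only repeats bind probe, so the intercept at zero signal estimates the flank, which may vary with strain and enzyme. If the fits are linear and agree, subtract it before calibrating and report the lengths as estimates.

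In each session, hybridize the references alongside the samples, using one large, aliquoted lot of PNA probe. Keep denaturation, washes, exposure and time to imaging constant, avoid saturation and apply flat-field correction. Imaging fluorescent beads each time separates microscope drift from staining variation. Once linearity is established, two calibrators and the check line should suffice.

Automate spot measurement with a locked CellProfiler or Fiji pipeline, using DAPI chromosome masks and integrated intensity after local background subtraction. Operators should only reject poor spreads, blind to sample identity. Score 15 to 20 metaphases per sample and count signal-free ends explicitly, because missing them inflates the mean. Keep raw images and normalized intensities so you can recalibrate later.

Before switching, run both workflows over three or four sessions with different operators. Chart the check line thereafter, starting with a tolerance of about 10%, and overlap old and new lots whenever anything is replaced. A steady decline relative to the beads suggests ageing probe or fixed cells. Above all, spread experimental groups across sessions and operators, so that remaining batch effects cannot masquerade as biology.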